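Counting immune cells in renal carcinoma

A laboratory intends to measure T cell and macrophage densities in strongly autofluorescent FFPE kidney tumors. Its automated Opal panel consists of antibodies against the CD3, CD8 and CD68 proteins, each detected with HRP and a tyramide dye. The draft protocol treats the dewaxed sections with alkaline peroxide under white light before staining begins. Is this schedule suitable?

The position of a bleaching step needs special thought when a section will undergo RNAscope. In that assay, bleaching before the RNA probes hybridize worsens staining, although the support for this is anecdotal. The bleach is therefore placed after AMP3 and ahead of the first HRP reagent.

The present panel shares the tissue, the enzyme and the dyes with that assay, but all of its targets are proteins recognized by antibodies. No probe has to hybridize to RNA, and there is no AMP series to wait for. The reason for postponing the bleach is absent.

What still applies is the ordinary rule that bleaching comes before fluorophores, because alkaline peroxide can destroy them. The draft already obeys that rule, reducing the tissue's fluorescence before the first Opal dye is deposited. The laboratory should keep its schedule: bleach during pretreatment, rinse thoroughly and run the antibody cycles with the customary positive tissue and no-primary controls.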